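## Fat scans are unreliable in germ-free mice

In germ-free mice, magnetic resonance body composition scans give fat readings that fall by anywhere from a twentieth to a half once the animal is killed and its enlarged caecum removed. The two readings correlate poorly, so scans alone cannot establish whether germ-free and colonised mice have similar fat mass. Your best bet is to weigh dissected fat depots.

The likely reason is that the scanner counts a variable share of caecal contents as fat. A full caecum weighs about 3 g in germ-free adults, against 0.5 g in conventional mice. However, a live mouse and an opened carcass are not a like-for-like comparison: death, dissection or real fat removed with the caecum could also shift the reading.

Subtracting caecal mass from body weight leaves the fat reading unchanged. Rescanning without the caecum is no dependable correction either. In conventional mice, fat readings rise after dissection and caecum removal, by much more than after death alone, for unknown reasons.

## Weighing depots

Dissection is workable and excludes caecal contents, though it is not proven more accurate than scanning. It is terminal and captures only part of body fat.

At the cull, have one person weigh each mouse, then remove and weigh the full caecum, which would reveal the group. Have a second person, blinded to group and caecal size, dissect and weigh the interscapular brown, inguinal white and visceral white fat, using fixed anatomical boundaries.

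Compare each depot in grams. Check whether groups differ in body size, and if so, first try fitting depot mass = intercept + group effect + slope × size. Avoid total body mass, about a tenth of which is caecum in germ-free mice. Use caecum-free body mass or live-scan lean mass, which is workable because lean readings fall fairly consistently across groups after caecum removal, by up to a tenth.

## How far this holds

This applies to EchoMRI in young adult, chow-fed male C57BL/6J mice. Live scans remain reasonable for comparing mice with similar, normal caeca. Check before relying on scans with any enlarged caecum, including after antibiotics or with a minimal microbiota.

If you need live fat readings in such animals, scan some from each group before the cull and plot scanned fat against summed depot mass by group. Suspect caecal interference if mice with enlarged caeca read higher, or scatter more, at the same depot mass.

By default, make blindly dissected depot weights your primary outcome, and report them as an index of adiposity.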